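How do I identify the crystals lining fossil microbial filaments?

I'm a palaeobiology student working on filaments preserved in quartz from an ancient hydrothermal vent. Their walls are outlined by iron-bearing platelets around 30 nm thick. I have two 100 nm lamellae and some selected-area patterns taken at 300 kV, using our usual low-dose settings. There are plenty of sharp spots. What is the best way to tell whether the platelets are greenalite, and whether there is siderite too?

Go back to the microscope and give the quartz more dose. At your voltage it turns amorphous faster than greenalite or siderite, so you can remove its reflections while keeping theirs.

Most of your present spots probably belong to the host. Others arise when electrons diffract in both a platelet and the quartz, landing at sums and differences of their reciprocal lattice vectors. Crossing off quartz reflections leaves those impostors, and a smaller probe still passes through the host.

Practise away from your best filament. This behaviour has been seen in thin chert foils, but has no established dose thresholds. Should your platelets fade along with the quartz, switch to low-dose nanobeam patterns from ones that cross the whole lamella.

You won't get the quartz back, so photograph the fossil textures and calibrate on untouched quartz at 4.26 and 3.34 Å. Measure iron valence beforehand or on other grains, with a defocused probe, as surviving spots don't guarantee unchanged chemistry.

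Take a "before" pattern. Now bathe the entire selected area in a normal imaging beam, looking at diffraction every so often. Tighten the beam gradually if nothing happens, but don't focus it fully, which can harm greenalite. **Stop when the quartz spots have become a diffuse ring near 4 Å and the platelet's spots are still crisp.** Write down flux times time to guide the next attempt.

Take an "after" pattern without tilting. Real mineral spots stay put and the impostors disappear. Newcomers, such as magnetite at 2.97 and 2.53 Å, point to decomposition.

Next, tilt the platelet edge-on, treat any crystalline quartz that swings in, and record, using a nanobeam where platelets crowd together. Blank during pauses. Pick a camera length and beamstop position that show spots 0.43 nm⁻¹ apart.

Index spacings and angles for several grains. Call it greenalite only with both the 7.2 Å basal repeat and the roughly 23 Å superlattice, as related silicates share the former. For siderite, look for 3.59, 2.79, 2.35 and 1.73 Å. Finish with X-ray spectra, trusting silicon ratios only where a grain spans the lamella, because the silica is still there.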